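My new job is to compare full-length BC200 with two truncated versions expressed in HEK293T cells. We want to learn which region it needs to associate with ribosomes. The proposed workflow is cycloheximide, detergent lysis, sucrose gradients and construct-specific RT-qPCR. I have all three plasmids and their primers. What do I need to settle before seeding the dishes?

My positive control would fail as this is written. Full-length BC200 runs apart from ribosomes in native gradients, so a truncation that abolished association could look just like it.

I need to fix the cells first, and harder than usual, as progressively more BC200 reaches subunits and polysomes up to 2% formaldehyde. I'll give cells expressing the full-length construct 0, 0.5, 1 or 2% for 10 minutes at room temperature, quench in 100 mM glycine and sonicate in lysis buffer. At each dose I'll record lysis yield and the proportion at 40S or heavier, also following an unrelated, equally abundant cytoplasmic small RNA. If that control shifts just as much, I'll suspect bystanders and come down.

I want the lowest dose that gives nearly full retention and still lyses well, even if the trace looks smeared. All three constructs then get that dose, and I'll describe their differences as changes in comigration. To establish which region association requires, I'll make aptamer-tagged versions and an aptamer-only control, pull them down without fixative, and blot for ribosomal proteins.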